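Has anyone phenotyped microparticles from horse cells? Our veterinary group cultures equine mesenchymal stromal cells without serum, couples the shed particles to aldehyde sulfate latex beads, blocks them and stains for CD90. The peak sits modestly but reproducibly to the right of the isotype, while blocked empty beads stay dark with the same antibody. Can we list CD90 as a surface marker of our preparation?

Not yet. Dark empty beads show that your blocking works, but antibodies can also cling to microparticles that lack their antigen. Confirm that some other equine cells, ideally several types, are CD90-negative. Prepare and couple equal amounts of their particles identically, then stain with the same filtered, titrated clone, fluorochrome and concentration. Subtract their fluorescence from yours, and list CD90 only if the remainder consistently exceeds the variation among negative preparations. Keep this control even if you switch to staining before coupling. Similar shifts mean that no specific staining was detected, though CD90 could still be present.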